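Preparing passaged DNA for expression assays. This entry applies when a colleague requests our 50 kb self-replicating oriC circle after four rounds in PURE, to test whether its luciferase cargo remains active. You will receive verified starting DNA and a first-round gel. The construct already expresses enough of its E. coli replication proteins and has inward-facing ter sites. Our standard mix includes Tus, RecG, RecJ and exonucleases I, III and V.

1. Work in bulk, adding 8% (w/v) dextran 200,000 to the reaction and outer buffer every round. Faster-copying small circles can lose the cargo, but they probably originate through breakage and religation. Suppressing their formation can make droplets unnecessary despite shared proteins.

2. Dialyze 10 µl containing 50 pM template against 150 µl through a 6–8 kDa membrane to replenish substrates. Shake for nine hours at 37°C.

3. Keep a dextran-free control for at least three rounds, because byproducts can appear late.

4. Complete intermediates in an aliquot diluted fivefold into replication buffer with supercoiling and repair enzymes and RNase A (15 minutes, 37°C). Measure full-length supercoils against standards on 0.5% agarose.

5. Dilute the unpurified reaction by its supercoiled output-to-input ratio, so every round starts alike.

6. Release DNA only after confirming steady yields, no growing lower bands and the expected sequence, since altered templates would confound the assay.

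This recipe is supported only for short series and is not known to clear existing small circles.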